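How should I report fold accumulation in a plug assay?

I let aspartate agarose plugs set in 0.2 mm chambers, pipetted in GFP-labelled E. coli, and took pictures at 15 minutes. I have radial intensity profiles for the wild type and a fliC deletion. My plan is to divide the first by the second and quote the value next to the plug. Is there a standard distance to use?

Non-swimmers can be almost absent beside a plug, reaching bulk density only farther out, so your ratio could explode without any attraction. Loading probably leaves undisplaced liquid there that only swimmers cross quickly. Change the denominator to wild type with a buffer plug, and also run a swimming strain lacking Tar with aspartate. Match imaging times, subtract background, measure 10 µm bands from the actual gel edge, and normalise each profile to its plateau before dividing. Evidence for the gap is limited, so check whether your fliC cells show it immediately around plain agarose.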